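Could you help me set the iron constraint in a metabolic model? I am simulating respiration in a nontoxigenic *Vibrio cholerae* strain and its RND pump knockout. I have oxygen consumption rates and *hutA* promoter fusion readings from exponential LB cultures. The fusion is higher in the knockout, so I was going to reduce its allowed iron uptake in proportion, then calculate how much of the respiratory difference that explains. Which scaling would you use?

Leave the constraint unchanged until you establish a shortage. In such knockouts in LB, CpxR lifts *hutA* while other Fur targets remain at baseline, so you risk modeling envelope stress as starvation.

First obtain knockout-to-parent ratios for *hutA*, *irgA*, *tonB1* and *vibF*. Then repeat in a *cpxR*-deleted pair. Explore reduced uptake only if several ratios remain high. Avoid calibrating against added iron or siderophore-null strains, because both extinguish Cpx signaling. Flat ratios would still allow local iron loss from respiratory proteins, but label that scenario speculative.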